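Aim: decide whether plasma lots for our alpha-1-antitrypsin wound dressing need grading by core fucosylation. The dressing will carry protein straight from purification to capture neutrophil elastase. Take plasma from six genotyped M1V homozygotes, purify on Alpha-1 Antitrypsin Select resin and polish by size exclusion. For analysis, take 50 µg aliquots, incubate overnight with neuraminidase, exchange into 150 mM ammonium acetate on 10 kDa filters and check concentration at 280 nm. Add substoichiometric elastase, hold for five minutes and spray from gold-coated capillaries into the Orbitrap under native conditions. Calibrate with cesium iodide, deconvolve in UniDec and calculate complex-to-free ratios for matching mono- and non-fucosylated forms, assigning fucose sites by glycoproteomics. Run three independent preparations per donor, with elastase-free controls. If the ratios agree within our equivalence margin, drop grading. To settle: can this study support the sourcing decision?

The sourcing decision concerns antitrypsin as it leaves purification, so the analytical sample must preserve whatever could make fucosylation matter. Affinity capture and size exclusion are shared with the product and introduce no mismatch. Ammonium acetate and 10 kDa filters should retain folded protein, while matched genotypes remove a source of mass ambiguity.

Five minutes is long enough for this fast, effectively irreversible reaction to finish, which might seem to conceal differences. However, elastase is limiting, so the glycoforms compete and their shares of complex still reflect relative capture efficiency. The covalent complex should survive spraying, and closely matched forms should ionize similarly. Elastase carries its own fucosylated glycans, which complicates assignment of complex peaks, but depletion of free forms relative to the elastase-free controls offers a cross-check.

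Neuraminidase is more troublesome. It simplifies the spectrum, but it also strips roughly six or seven negative charges from each antitrypsin molecule before it meets a strongly cationic protease. Removing sialic acids can change electrostatic steering, glycan conformation and contacts between the glycans and the protein surface. Core fucose also influences glycan orientation, so its effect could depend on those charged termini being present. Treating both forms alike does not cancel such an interaction. The ratios could therefore agree after digestion yet differ in the sialylated protein used in the dressing. Glycoproteomics and repeated preparations would not expose this, because every capture measurement uses digested material.

There is thus a material risk that the study would establish equivalence for the wrong form of the protein. The mismatch is certain, although a hidden fucose effect is only a possibility. One change is needed, which is to reverse the order of the steps. Let untreated antitrypsin compete for limiting elastase, quench residual protease, and only then desialylate for analysis, with controls handled alike to confirm that the complex survives digestion. Grading can reasonably be dropped if those ratios meet the margin, but should not be dropped on the present design.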